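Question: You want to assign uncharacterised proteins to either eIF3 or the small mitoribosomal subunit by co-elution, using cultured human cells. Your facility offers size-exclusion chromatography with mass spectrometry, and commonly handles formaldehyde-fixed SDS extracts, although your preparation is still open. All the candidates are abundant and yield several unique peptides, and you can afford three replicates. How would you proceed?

Model answer: Detection is the obvious worry, but abundant proteins with unique peptides should be easy to follow.

The harder requirement is that partnerships last through sample preparation. Processing tends to shed whatever is least secured, so the survival of one component says little about another. Concentrated baculovirus, used to deliver genes and protein, still delivers genes after filtration but much less protein, probably because loose cargo escapes.

With SDS, the secured components are those covalently linked. True members left unlinked would elute late and be rejected, or be grouped with unrelated monomers of similar size.

Even 6% formaldehyde for 30 minutes, which preserves eIF3, leaves small mitoribosomal proteins monomeric in SDS. Sparse crosslinking is the likely reason, and limited evidence puts other matrix complexes at risk. I would therefore make mitoribosomal assignments from a native separation. I would accept fixed samples only for compartments where a known complex stays assembled, and exclude void peaks and peaks at about twice monomer mass or less before correlating profiles.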